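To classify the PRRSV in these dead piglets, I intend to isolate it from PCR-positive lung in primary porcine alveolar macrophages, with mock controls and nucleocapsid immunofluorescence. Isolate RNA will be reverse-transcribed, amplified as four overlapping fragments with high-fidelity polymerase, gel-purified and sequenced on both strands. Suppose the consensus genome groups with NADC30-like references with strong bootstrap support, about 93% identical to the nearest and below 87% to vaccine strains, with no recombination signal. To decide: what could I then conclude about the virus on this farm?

Consensus sequencing from overlapping amplicons works best on a cultured stock dominated by one genotype, whereas farm lung can contain several. A mixture could produce an artificial mosaic if different primer pairs favoured different strains. That would require fragments with conflicting ancestry, however, and the absence of a recombination signal argues against it.

Isolation also assumes that culture preserves the relevant virus. Alveolar macrophages are the natural host cells and suit field strains, although they could favour one over a coexisting vaccine or minor strain. This limits claims of exclusivity without undermining the identification. A few passages could introduce scattered substitutions, but a 13% distance from vaccines represents roughly 2,000 positions in a 15 kb genome, far beyond culture or polymerase error. Negative mock controls would address virus carried by the donor macrophages.

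The supported conclusion is that these piglets carried an infectious NADC30-like, lineage 1 PRRSV-2 field strain, not derived from the compared vaccines and with no detectable recombination. Identity of 93% indicates a relative of the nearest reference, without identifying the source of introduction. The virus is a plausible contributor to the deaths, but the sequence alone does not establish causation, virulence, vaccine protection or the absence of other strains on the farm.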